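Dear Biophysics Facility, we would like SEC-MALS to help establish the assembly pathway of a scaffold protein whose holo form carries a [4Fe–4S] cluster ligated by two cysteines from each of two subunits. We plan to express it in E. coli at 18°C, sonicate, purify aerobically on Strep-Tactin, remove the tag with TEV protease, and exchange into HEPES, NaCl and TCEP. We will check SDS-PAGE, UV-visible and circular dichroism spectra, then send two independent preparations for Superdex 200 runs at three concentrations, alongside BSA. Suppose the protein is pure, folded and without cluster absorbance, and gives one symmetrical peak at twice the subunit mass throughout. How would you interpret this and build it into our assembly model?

A single peak at twice the subunit mass would be good evidence that the purified protein is a dimer. MALS does not depend on shape, so an elongated monomer is unlikely, and a constant mass across concentrations argues against weak association. Tag removal excludes tag-driven pairing, while TCEP makes intersubunit disulfides less likely.

The tempting inference is that subunits dimerize first and then receive the cluster. That depends on what happened to the binding site before measurement. The protein may have acquired a bridging cluster in E. coli, then lost it to oxygen during sonication and purification. A dimer created by the cluster could persist through protein contacts that separate very slowly. It would be folded, colourless and reproducible, yet would be a product of cluster loss.

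The site also need not be empty. Four cysteines are well suited to binding zinc, which could enter during expression or replace a degraded cluster and hold the subunits together. Zinc gives no visible absorbance, TCEP would not reliably remove it, and its roughly 65 daltons are undetectable by MALS. None of the planned checks excludes either explanation, and independent preparations would share the same history.

I would confidently read the result as a stable dimer without a detectable cluster as isolated, but leave the order of assembly open, because the risk of an inherited or metal-bridged dimer is substantial. Two additions would address this. First, measure zinc and iron in the dimer fraction by ICP-MS, where about one zinc per dimer would suggest a substitute bridge. Second, dissociate the protein with denaturant, chelator and reductant, refold it in metal-free reducing buffer, and repeat circular dichroism and SEC-MALS. If the dimer re-forms, it can enter the model as a plausible cluster acceptor, whereas a folded monomer would favour cofactor-driven dimerization.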